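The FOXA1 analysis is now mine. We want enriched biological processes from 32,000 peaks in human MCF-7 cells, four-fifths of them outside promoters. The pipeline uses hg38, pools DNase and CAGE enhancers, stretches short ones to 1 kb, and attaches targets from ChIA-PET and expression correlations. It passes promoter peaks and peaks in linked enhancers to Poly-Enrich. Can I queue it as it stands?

Following a peak through the steps, I see that there's no route for one that the databases haven't described. A lookup has become a filter. When the records behind a lookup are far from complete, what it rejects includes plenty of true signal, and any statistic built on the survivors has less to work with.

With four-fifths of our peaks distal, most of the experiment is exposed to that loss. The output would look respectable, since every distal assignment would have evidence behind it, yet processes that FOXA1 regulates could fall short of significance. I'd have no grounds to claim that we had improved on simple proximity.

It isn't ready. For enrichment, links earn their advantage only when the nearest gene catches whatever they miss. I'll keep the promoter rule at 5 kb, allow each enhancer all its supported targets, and add a last step sending every other peak to the nearest start site.

The stretching comes out as well. I couldn't have deduced that from the coverage argument, but original boundaries do better far more often than 1 kb versions. Before queuing, I'll recompute each gene's assigned length and confirm that all 32,000 peaks have at least one gene.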